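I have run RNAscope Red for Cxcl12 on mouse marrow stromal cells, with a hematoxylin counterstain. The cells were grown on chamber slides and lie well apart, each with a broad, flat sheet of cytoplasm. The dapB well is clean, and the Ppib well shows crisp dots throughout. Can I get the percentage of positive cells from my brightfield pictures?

Yes, go ahead with those pictures. Brightfield tends to undercount when small cells are crammed together and their dark nuclei cover the red dots, as in intact marrow. Such slides need TRITC/Cy3 imaging before cells are called negative. Your cells are large and separated, so their dots lie in plain view against pale cytoplasm.

Sample fields systematically, count dots per cell, and choose a cutoff that fewer than 1% of dapB cells reach. Divide the cells meeting it by all cells scored, and report dots per cell separately.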